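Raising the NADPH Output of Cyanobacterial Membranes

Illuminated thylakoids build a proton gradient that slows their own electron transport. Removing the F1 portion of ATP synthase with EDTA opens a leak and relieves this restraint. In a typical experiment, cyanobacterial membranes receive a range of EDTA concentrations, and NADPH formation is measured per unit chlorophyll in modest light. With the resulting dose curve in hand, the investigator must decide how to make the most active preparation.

Add purified phycobilisomes back to the membranes before comparing any rates. EDTA removes these antennae together with F1, and when light is limiting, their loss hides much of the gain from uncoupling. The curve flattens at about a third above the control, although thorough stripping followed by reconstitution can roughly double output. Normalizing to chlorophyll cannot compensate, as phycobilisomes have none.

1. Prepare the antennae in advance, working in 0.8 M potassium phosphate, pH 7.0, at 20 °C. Expose lysate to 2% Triton X-100 for 30 minutes, clarify, and centrifuge through a 0.25–2 M sucrose step gradient at 150,000 × g for 16 hours. Recover the blue band between 0.75 and 1.0 M.

2. Quantify them in mg/mL, using phycocyanin = (A615 − 0.474 × A652)/5.34 and allophycocyanin = (A652 − 0.208 × A615)/5.09.

3. Bring thylakoids to 20 µg chlorophyll/mL in 10 mM sodium phosphate (pH 7.5), 5% sucrose, 5% betaine and 5 mM ascorbate. Treat with 10 mM EDTA for an hour at 4 °C. Sonicate on ice in six 30-second bursts at 50% duty.

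4. Substitute 10 mM MgCl₂ for EDTA from now on, and wash twice at 150,000 × g for an hour each.

5. Reconstitute stripped and control membranes alike. Each milliliter should hold 5 µg chlorophyll and phycobilisomes equivalent to about 18 µg phycocyanin and 9 µg allophycocyanin. Keep dark for 20 minutes at room temperature, then pellet. Increase the antenna supply until activity rises no further.

6. Record A340 against a dark control at 30 °C, using 5 µg chlorophyll/mL, 10 µM ferredoxin, 1 µM ferredoxin-NADP⁺ reductase and 2 mM NADP⁺. Ferredoxin becomes inhibitory at 20 µM.

7. Assay reconstituted controls with 2 mM ADP, both with and without 5 µM FCCP. Select an EDTA dose that approaches the FCCP rate after reconstitution. Immunoblot for F1 and phycobiliproteins, and suspect incomplete stripping or damage if a gap persists.

Evidence is limited to one strain and light level, so verify the gain in your system. Less EDTA may suffice, and antenna loss should matter less in saturating light.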